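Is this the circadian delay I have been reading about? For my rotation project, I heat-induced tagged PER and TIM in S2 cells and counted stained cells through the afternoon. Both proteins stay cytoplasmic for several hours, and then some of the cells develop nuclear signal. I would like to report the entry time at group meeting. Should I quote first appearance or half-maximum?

Neither number establishes a circadian delay. Your subline may simply be low in importin α1, which brings TIM and its passenger PER into nuclei but apparently does not limit period in flies. Repeat with constitutively expressed full-length importin α1 alongside an empty-vector control, sampling hourly through four hours, then at six and eight. Report onset and plateau for both. Quicker or fuller entry with importin means import capacity contributes. Until then, present low importin as an untested possibility. A real timer could also exist, but showing that takes pacemaker neurons.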